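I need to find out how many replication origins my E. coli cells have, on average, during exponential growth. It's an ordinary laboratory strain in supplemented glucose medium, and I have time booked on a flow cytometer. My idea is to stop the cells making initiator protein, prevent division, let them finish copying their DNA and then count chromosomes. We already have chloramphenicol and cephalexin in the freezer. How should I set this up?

Most people would reach for that chloramphenicol, but origins keep firing after it stops translation. Even with sharp peaks, it gives only an upper bound, perhaps a quarter above the rifampicin count.

Get rifampicin, which stops initiation sooner. Add it at 300 µg/ml together with 36 µg/ml cephalexin, and incubate for about four hours, until distinct peaks stop changing. Sum each chromosome number times its fraction of cells.

The gap is not consistent across labs, so check it on one divided culture, giving the other half chloramphenicol (200 µg/ml) plus cephalexin.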